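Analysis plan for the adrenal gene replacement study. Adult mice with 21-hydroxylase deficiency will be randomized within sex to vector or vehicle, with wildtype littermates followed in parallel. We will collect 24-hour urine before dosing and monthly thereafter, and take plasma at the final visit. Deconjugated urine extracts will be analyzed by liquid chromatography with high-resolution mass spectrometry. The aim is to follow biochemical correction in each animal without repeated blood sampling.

The candidate endpoint for both sexes will be trihydroxylated tetrahydroprogesterone, with its added hydroxyls provisionally assigned to carbons 6, 11 and 16. Lacking adrenal CYP17A1, these mice accumulate progesterone, which they hydroxylate more extensively than human metabolism would suggest. A target list built around pregnanediol could therefore omit the informative signal.

Baseline samples will be acquired in full scan. Within each sex, we will search for mutant-enriched features consistent with C21H34O5, calculated neutral mass 366.2406, allowing for adducts and water loss. Unannotated features will be retained. Accurate mass cannot exclude the isomer tetrahydrocortisol, so we will also compare retention and fragmentation. Pending an authentic standard, identity will remain provisional and amounts semiquantitative.

We will compare change from baseline between arms, separately by sex. Tetrahydrocorticosterone will be a secondary endpoint for females alone, as it is undetectable in males regardless of genotype.

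The candidate rests on GC-MS evidence from one line, and its response to treatment is unknown. We will require confirmation in independent genotyped animals and agreement with plasma progesterone before interpreting a decline as correction.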